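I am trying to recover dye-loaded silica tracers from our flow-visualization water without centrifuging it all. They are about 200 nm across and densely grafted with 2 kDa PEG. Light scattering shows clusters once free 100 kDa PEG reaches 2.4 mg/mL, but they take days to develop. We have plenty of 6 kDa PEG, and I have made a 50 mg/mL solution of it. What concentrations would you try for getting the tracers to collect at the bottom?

Make a much stronger solution first. Yours gives only 25 mg/mL after equal-volume mixing, and you may need around 100 mg/mL or more.

On similarly sized PEG-grafted polystyrene, expect 2–8 kDa PEG to need roughly 40–50 times the mass concentration of 100 kDa PEG. Ordinary depletion scaling predicts less than a tenfold increase, so a series based on it could miss onset entirely. The larger factor is weakly established even for polystyrene and may not transfer to silica. Use it to choose where to look.

1. Calculate 2.4 × 40–50, or about 95–120 mg/mL. No additional molecular-weight conversion is needed.
2. Make the 6 kDa stock at 300 mg/mL, which allows up to 150 mg/mL with 1:1 mixing.
3. Prepare 0, 40, 60, 80, 100, 125 and 150 mg/mL samples. Match the final tracer concentration to your planned recovery, because onset depends on it. Add a 20 mg/mL sample in case your particles respond earlier.
4. Keep everything near 20 °C. Warming may increase PEG adsorption and change the behavior.
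5. Watch for quick bulk separation and a colored sediment, without waiting for the branched clusters that long chains produce. Compare against the polymer-free tube, since silica slowly settles unaided.
6. Narrow the spacing around the lowest dose that works. If none does, continue upward using a larger share of stock and more concentrated tracers.
7. Dilute the sediment well below that dose and use light scattering to confirm that the original particle size returns.

The last check matters especially for your material. PEG adsorbs on exposed silica, so gaps in the coating could allow bridging, to which this estimate does not apply. Scale up only once the tracers both settle and redisperse.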